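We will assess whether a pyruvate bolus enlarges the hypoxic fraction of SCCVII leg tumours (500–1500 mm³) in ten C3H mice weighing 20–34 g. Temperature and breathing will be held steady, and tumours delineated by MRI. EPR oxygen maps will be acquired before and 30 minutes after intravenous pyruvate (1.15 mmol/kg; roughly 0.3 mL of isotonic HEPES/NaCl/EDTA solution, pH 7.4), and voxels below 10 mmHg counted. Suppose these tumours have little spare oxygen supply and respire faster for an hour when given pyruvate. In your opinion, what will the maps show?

Let's start with the oxygen balance. If supply has little reserve and cells consume more, oxygen runs out closer to each vessel, so voxels sitting just above 10 mmHg slip below it. Our 30-minute scan falls inside the hour of faster respiration.

Each tumour is its own baseline, so size and vascular layout cancel. What else differs at the second scan? We have added fluid and buffer, and pairing doesn't cancel that. Against a blood volume of roughly 1.5–2.5 mL, 0.3 mL is substantial at first. But it is isotonic, and much of it will have left the circulation by 30 minutes. We are left with haemodilution of perhaps a few percent, offset by lower viscosity and better vascular filling. Neutral HEPES and the usual trace of EDTA should do little once diluted. To mimic or mask pyruvate, the vehicle would need to shift tumour oxygen by a few mmHg half an hour later, which is unlikely.

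Time has also passed under anaesthesia, and tumour perfusion fluctuates. With temperature and breathing steady, we should mainly get scatter from this, with little consistent drift across ten mice.

So we expect lower median pO₂ and a larger fraction of voxels below 10 mmHg after pyruvate, mostly as existing hypoxic regions expand into their borderline margins. Already anoxic cores will change little, and the size of the increase will depend on how much tissue starts near the threshold. Oxygenation should recover as the extra respiration subsides.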